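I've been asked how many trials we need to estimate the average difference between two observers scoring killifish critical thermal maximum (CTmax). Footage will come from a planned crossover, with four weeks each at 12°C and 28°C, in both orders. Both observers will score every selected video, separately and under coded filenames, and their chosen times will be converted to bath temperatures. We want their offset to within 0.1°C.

One scorer influencing the other is the usual fear, but separate, coded viewing deals with that.

What catches my eye is that the fish reach the same trial from different conditions, which can leave lasting physiological effects. Bacteria can survive or die in the same serum depending on their previous growth medium. Similarly, killifish tested warm keep about 1°C of extra CTmax after a month in the cold, which would bias a plasticity estimate.

To hurt me, though, that history would have to differ between the two numbers I subtract. Mine come from one video of one fish. If it topples a degree later, it does so for both observers, and the shift cancels.

I'll use the schedule as it stands and size this as a normal paired comparison. I'll average the observer differences per fish, estimate their standard deviation from the first batch, and use roughly (2 × SD / 0.1)² fish.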